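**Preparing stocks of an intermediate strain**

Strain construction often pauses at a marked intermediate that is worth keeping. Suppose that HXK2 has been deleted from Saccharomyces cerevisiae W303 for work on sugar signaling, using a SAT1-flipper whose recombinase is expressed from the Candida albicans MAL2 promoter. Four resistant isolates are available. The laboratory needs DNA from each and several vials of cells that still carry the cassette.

Such intermediates are propagated on solid medium. Although they form colonies on nourseothricin agar, they grow inefficiently in broth containing the drug, and a weak overnight culture is therefore no evidence of a failed transformation. Removing selection allows marker-free cells to accumulate, because the promoter permits some FLP expression even in glucose.

Purify each isolate on YPD agar containing 10 or 75 µg/mL nourseothricin, with the parent as a negative control. Colonies usually take two to three days at 28–30 °C. Spread one into a patch about 2 cm square on a new selective plate, making extra patches for extra vials. One to two days later, suspend the growth in 15% glycerol for storage at −80 °C, or in water for extraction. Verify both junctions by PCR, and test for excision with flanking primers. Frozen cells should be recovered on selective plates as well.

The evidence for this precaution is qualitative and comes from W303. It should not be assumed to apply to stable natMX markers, GAL1-driven flippers or other species.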